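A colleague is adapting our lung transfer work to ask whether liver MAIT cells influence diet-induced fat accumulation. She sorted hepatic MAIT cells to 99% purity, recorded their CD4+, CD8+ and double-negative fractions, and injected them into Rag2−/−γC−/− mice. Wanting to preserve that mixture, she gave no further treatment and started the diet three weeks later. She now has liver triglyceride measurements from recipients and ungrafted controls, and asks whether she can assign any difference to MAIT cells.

She cannot yet do so. In these empty hosts, a trace of conventional T cells can become around a tenth of the T cell pool in two weeks, so purity at injection does not establish which cells acted.

Preserving the mixture need not have ruled out depletion. With lung grafts, brief early exposure to anti-CD4 and anti-CD8 eliminates detectable conventional T cells, yet the expanded MAIT population has much the same frequency and subset balance. Bearing the targeted molecules does not necessarily cause a lasting deficit.

That has not been established for liver cells, so her repeat should begin with a pilot. She should transfer 10^5 cells intravenously and give half the recipients 0.1 mg of each antibody intraperitoneally on day 2 and once more on day 5 or 6. From day 14, she should count hepatic MAIT and tetramer-negative T cells and compare all three subsets between groups, excluding masking by residual antibody. If contaminants disappear and the mixture holds, she can rerun the diet with treated recipients and antibody-only controls.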